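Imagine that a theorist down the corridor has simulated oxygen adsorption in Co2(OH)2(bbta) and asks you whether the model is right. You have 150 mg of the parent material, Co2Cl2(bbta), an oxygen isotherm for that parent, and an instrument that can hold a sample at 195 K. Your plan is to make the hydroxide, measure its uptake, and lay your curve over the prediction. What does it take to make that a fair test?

Above all, your powder has to be what the computer simulated. Most of you would reach for potassium hydroxide, and the literature would back you up. Yet that route can yield a significant amount of cobalt hydroxide too, probably because strong base takes cobalt away from the linker. If a fifth of your sample is nonporous, your curve drops by about a fifth, and you may reject a perfectly good model.

So choose a weak base, and use lots of it. One molar ammonia contains only about four millimolar hydroxide, but whenever the framework takes some, the equilibrium supplies more.

Here is what you do. Desolvate the chloride and record its powder pattern. Put your 150 mg into 150 mL of 1 M aqueous ammonia, and wait 24 hours at room temperature. No inert atmosphere is specified for this stage. Filter and renew the solution until you have done three soaks. Next, give the solid three days in room-temperature water, changing it every day, and longer if it is still basic. Filter and rinse with methanol, and you should have a yellow-orange powder. Heat that at 160 °C under vacuum for 12 hours, and work under nitrogen from then on.

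Will it succeed in your hands? The evidence against KOH is thin and laboratories do not all agree, so ask two separate questions. First, has the chloride gone? Analyze for chlorine, and soak again if an appreciable amount is left. Second, is the solid pure? With copper Kα radiation, cobalt hydroxide appears near 19, 32.5 and 38 degrees two-theta. Cobalt fluorescence can mask those peaks, and amorphous material gives none, so you also want an elemental analysis close to 23.25 percent carbon, 1.30 percent hydrogen and 27.11 percent nitrogen. Look as well for one O–H stretch near 3648 wavenumbers and a BET area around 1470 square meters per gram.

Now measure oxygen. Expect roughly 7.6 millimoles per gram at 195 K and one bar, more than twice what the chloride holds, and then go and see your theorist.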